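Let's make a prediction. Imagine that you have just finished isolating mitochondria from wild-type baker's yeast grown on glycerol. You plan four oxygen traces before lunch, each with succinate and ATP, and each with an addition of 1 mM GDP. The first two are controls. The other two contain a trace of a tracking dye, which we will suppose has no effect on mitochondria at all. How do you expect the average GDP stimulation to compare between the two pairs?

Pull out trace one before you average anything. In that trace, expect GDP to roughly double the rate, though the size varies a lot. In traces two, three and four, expect a rise of only about a quarter, dye or no dye.

Now see what averaging would do. Your controls would show something like sixty percent stimulation, and your dye samples about twenty-five. You would have turned a harmless dye into an inhibitor. Put the dye first and you'd make it an activator. Somebody has to go first, so rearranging this one preparation gets you nowhere.

Here is how you run it properly. Make the opening trace an untreated one, in a clean chamber without inhibitors, and show it separately. Keep a record of time since isolation throughout. Repeat the GDP assay with vehicle, about twenty minutes apart, until two neighboring responses agree. That level can last for hours. Then alternate dye and vehicle, with vehicle last to show that nothing slipped. Compare those runs, and you should get the right answer, which is no difference.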